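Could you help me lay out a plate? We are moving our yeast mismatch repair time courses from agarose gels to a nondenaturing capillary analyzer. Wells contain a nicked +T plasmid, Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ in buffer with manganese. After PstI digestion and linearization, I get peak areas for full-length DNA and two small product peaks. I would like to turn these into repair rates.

Unrepaired DNA can give those same peaks, because PstI nicks the insertion-free strand and a nearby Mlh1-Pms1 nick in the other strand completes the break.

Pair each time point with a well missing polymerase alone, so that nicking continues. Express product area as a percentage of product plus full-length area, subtract the paired well, and fit rates to these approximate differences. Show both raw curves.

Wells without Msh2-Msh6 make poor blanks, since nicking stops while polymerase δ strand displacement can rise. Check mispair dependence with Msh2-Msh6(F337A), which binds mispairs poorly but still restrains displacement.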